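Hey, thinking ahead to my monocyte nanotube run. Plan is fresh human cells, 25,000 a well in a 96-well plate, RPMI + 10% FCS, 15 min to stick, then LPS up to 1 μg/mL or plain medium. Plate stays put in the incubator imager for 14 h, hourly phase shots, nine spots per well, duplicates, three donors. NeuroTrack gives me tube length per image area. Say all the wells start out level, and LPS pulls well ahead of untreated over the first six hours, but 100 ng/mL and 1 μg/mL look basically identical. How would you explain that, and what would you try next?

That looks like LPS driving nanotube formation, with the response already saturated at 100 ng/mL. Monocytes have plenty of CD14, and your serum supplies LPS-binding protein, so TLR4 responses usually level off at roughly 1–10 ng/mL. Another tenfold above 100 has little left to add.

Since the readout is length per image area, I did wonder whether the LPS wells could simply have more cells in view. That would take a large, treatment-dependent change in cell number within six hours. But you seed the same suspension, the wells start level, and fresh monocytes don't divide on that timescale. Nothing gets washed or moved, so even loosely attached cells stay on the bottom, and nine fields per well average out local drift and clustering. Death in the untreated wells should also be too slight that early to open a big gap.

Next I'd titrate downwards, using 0, 0.01, 0.1, 1, 10 and 100 ng/mL with the same imaging. Compare the initial slope or the area under the curve over the first six hours, and fit each donor separately because their sensitivities will differ. I'd expect the doses to separate somewhere below about 10 ng/mL, and you can then use the lowest one that gives the full response. Your two matching curves are a real LPS effect sitting on its plateau.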